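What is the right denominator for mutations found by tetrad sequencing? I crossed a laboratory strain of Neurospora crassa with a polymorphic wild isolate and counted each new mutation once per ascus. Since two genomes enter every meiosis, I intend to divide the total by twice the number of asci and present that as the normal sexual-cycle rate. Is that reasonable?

That quick calculation could give you only half the normal rate. It assumes both parents perform repeat-induced point mutation (RIP), yet the common wild mapping partner, Mauriceville (FGSC2225), barely does. Its genome should gain just a few changes per cycle while a proficient partner's gains upwards of a hundred. The partner does not rescue it, but contributes enough mutations to make the cross look ordinary.

Look up your isolate's identity and examine the rid gene in both strains. Then let flanking polymorphisms tell you which parent each 2:2 mutation came from. An active genome will show many C-to-T or G-to-A changes clustered in duplicated DNA. Trust this check over the strain name, since natural deficiency is not well characterised and may be incomplete.

Correct each parent's count for missed calls using simulated mutations, separately for duplicates, their flanks, and the remainder. Divide each corrected total by the number of asci. Take the mean only when both parents prove proficient. Otherwise, present the proficient value as your estimate, with the deficient value alongside it.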